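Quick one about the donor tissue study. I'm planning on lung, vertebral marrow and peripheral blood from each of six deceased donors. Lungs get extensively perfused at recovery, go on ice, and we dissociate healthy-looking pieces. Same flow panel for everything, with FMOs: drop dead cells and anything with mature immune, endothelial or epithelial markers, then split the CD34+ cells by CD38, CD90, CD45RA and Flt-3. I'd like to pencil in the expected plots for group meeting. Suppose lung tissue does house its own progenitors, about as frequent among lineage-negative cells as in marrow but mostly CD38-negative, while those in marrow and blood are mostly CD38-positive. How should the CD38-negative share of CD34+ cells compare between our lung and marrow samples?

The obvious expectation is a clearly higher CD38-negative share in lung. On a CD34 versus CD38 plot, most lung events would sit below the boundary set by your FMO, while most marrow and blood events would sit above it.

What could undo that is blood left in the lung's vessels, since perfusion never clears every capillary and circulating progenitors would land in the same CD34+ gate. To erase the difference, though, they would have to outnumber the residents substantially. Progenitors are scarce in blood, very roughly a few per microlitre, so even tens of microlitres left in a gram of lung would contribute only around a hundred cells. You are supposing a resident population about as frequent among lineage-negative cells as in marrow, which would far exceed that in a digest yielding millions of cells per gram. The direction helps too. Your circulating progenitors are mostly CD38-positive, so any carryover would nudge lung towards the marrow value and could not create a CD38-negative excess. The matched blood samples will let you show that contrast directly.

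So the straightforward expectation holds. Pencil in a CD38-negative majority for lung and a CD38-negative minority for marrow, with blood resembling marrow. For the summary slide, plot the CD38-negative percentage of CD34+ cells by tissue and join each donor's points, expecting the six lines to rise from marrow to lung.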